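When two routes lead to one outcome, losing either can pass almost unnoticed. Cells deprived of the sorting factor AP-1, for example, still empty fluorescent cargo from the Golgi at normal speed, because it escapes in apparently unsorted tubules. Someone timing only the fading fluorescence would miss the defect, however many cells they filmed.

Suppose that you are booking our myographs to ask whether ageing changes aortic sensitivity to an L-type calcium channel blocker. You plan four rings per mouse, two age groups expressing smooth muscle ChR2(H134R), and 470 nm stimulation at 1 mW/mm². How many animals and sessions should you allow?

Your tension trace has the same blind spot as that fluorescence. L-type channels correspond to the sorted route, and calcium entry through ChR2 probably corresponds to the tubules. At your intensity, about half the contraction survives complete block, and in brighter light nearly all does. Extra mice would only give you a more precise underestimate of inhibition. Such light also alkalinizes the cells.

Tubules can be removed with a drug, but you need ChR2 as your stimulus, so turn it down. Book calibration sessions first. For each age, record seven-minute responses from 0.01 to 7 mW/mm², with and without 1 µM nifedipine. Select an intensity, no higher than 0.1 mW/mm², at which both groups show at least 95% block. Then calculate animal numbers from the variation between mice at that setting.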